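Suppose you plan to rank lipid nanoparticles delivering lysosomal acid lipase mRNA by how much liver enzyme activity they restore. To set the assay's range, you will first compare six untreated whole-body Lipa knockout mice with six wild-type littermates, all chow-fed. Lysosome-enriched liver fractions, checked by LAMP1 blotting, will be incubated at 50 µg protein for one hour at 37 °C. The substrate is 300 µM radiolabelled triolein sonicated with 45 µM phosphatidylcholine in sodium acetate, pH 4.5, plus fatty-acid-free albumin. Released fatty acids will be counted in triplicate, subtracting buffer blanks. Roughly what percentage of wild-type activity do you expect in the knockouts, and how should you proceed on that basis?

We are tempted to write down nearly zero, since Lipa encodes the established lysosomal acid lipase. To get there, we need the knockout to remove the enzyme, the blanks to remove chemical background, and this enzyme to account for nearly all triolein hydrolysis in our tubes.

The first two look safe. A whole-body null leaves no other tissue to supply the liver with enzyme, and buffer blanks cover spontaneous hydrolysis and free fatty acid in the label.

The third is less secure. LAMP1 tells us that lysosomes are present, but these fractions also carry endoplasmic reticulum and other material, and liver is rich in carboxylesterases and other lipases. A pH of 4.5 suppresses them without necessarily silencing them. Meanwhile, our phosphatidylcholine emulsion resembles a neutral lipase substrate and lacks the anionic lipid or detergent usually used to stimulate acid lipase. We could thus be running our target well below capacity against abundant competitors, which buffer blanks cannot subtract. Knockout liver also accumulates macrophages and lysosomes, even on chow, so any other acid hydrolase acting on triolein may increase.

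Stored lipid could push the result the other way by diluting the label, but that would give us a low count without making the assay specific. Successful treatment would then change both dilution and background, potentially distorting our ranking.

We should therefore expect substantial residual activity, perhaps half of wild type, although that figure is a guess and the genotypes could be closer still. The risk of a narrow, nonspecific window is enough that we should not commit to triolein yet. We will run the same twelve fractions with cholesteryl oleate alongside it, since acid cholesteryl ester hydrolysis depends strongly on Lipa, and test both with and without Lalistat 2. Unless triolein separates the genotypes equally well, we will rank the nanoparticles by inhibitor-sensitive cholesteryl esterase activity.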